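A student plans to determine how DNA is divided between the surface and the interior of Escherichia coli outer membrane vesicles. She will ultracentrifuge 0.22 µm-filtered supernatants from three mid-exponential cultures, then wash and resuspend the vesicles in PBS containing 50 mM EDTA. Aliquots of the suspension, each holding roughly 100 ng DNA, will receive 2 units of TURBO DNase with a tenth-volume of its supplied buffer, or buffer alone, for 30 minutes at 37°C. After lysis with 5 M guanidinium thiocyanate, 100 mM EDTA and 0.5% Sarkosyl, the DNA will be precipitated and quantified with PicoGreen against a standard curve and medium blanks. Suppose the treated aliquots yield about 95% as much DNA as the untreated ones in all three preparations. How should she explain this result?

The vesicles are suspended in 50 mM EDTA, and TURBO DNase needs magnesium and calcium. A tenth-volume of a typical DNase buffer supplies only a few millimolar to roughly 10 mM divalent cations, so EDTA remains in large excess and binds essentially all of them. Two units would ordinarily digest 100 ng of exposed DNA easily, but here the enzyme will be inactive.

She should therefore explain the 95% recovery as a failed digestion. It cannot show that 95% of the DNA is inside, because she would get the same result if all of it were on the surface. Agreement among three preparations only reflects their shared buffer.

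She should repeat the experiment with fresh vesicles washed and resuspended without EDTA, which can also destabilise the outer membrane, and add EDTA only to stop digestion before lysis. A parallel aliquot spiked with free DNA would confirm that the enzyme works, and a detergent-plus-DNase aliquot would show whether protection depends on the membrane. The DNA lost from intact vesicles then estimates the surface fraction, and the protected remainder estimates the interior.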